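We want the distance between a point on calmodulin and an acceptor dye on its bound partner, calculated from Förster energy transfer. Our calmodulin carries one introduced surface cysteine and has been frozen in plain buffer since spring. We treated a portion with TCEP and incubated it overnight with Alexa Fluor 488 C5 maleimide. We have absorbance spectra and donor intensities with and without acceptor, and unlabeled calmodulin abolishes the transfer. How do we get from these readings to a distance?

A distance requires a known donor position, so first derive where the dye goes.

During storage, surface cysteines can pair into disulfides, leaving a fraction f free. With dye at a roughly constant concentration D for time t, and n accessible amines,

dyes per protein ≈ f[1 − exp(−kDt)] + n[1 − exp(−k′Dt)].

The thiol rate constant k far exceeds the amine constant k′. The first term therefore soon levels off at f, while the second keeps growing. Overnight, the sum can reach one even when f is small. Protein labeled on lysines can still bind and be displaced, but its transfer averages over several distances.

We must therefore bring f near one and keep Dt small. Adding TCEP does not guarantee the former, because some dimers resist it and need about 10 mM DTT. That evidence comes from full-length cytochrome b5 and is unexplained, so test your own protein.

1. Run untreated and reduced aliquots on nonreducing SDS-PAGE, looking for a band at twice the monomer mass. Begin with 10 mM DTT for 30 minutes at room temperature, adjusting until essentially only monomer remains. Keep TCEP only if it passes this test.
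2. Reduce the batch accordingly. Desalt thoroughly, since DTT consumes maleimide, and label before the thiols reoxidize.
3. Use fivefold dye for two hours at room temperature near pH 7.4, then remove free dye. Poor incorporation calls for rechecking steps 1 and 2.
4. Estimate the second term with cysteine-free calmodulin treated alongside. It should be nearly zero.
5. Calculate dye concentration as A493/(72,000 M⁻¹ cm⁻¹ × path length), expecting about one dye per protein.
6. Since that gives only the sum, map tryptic peptides by tandem mass spectrometry. Allow +698.099 and hydrolyzed +716.110 Da on cysteine, lysine and the amino terminus.

Once only cysteine carries dye, remeasure the efficiency E and calculate r = R₀(1/E − 1)^(1/6), where R₀ is the Förster radius.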